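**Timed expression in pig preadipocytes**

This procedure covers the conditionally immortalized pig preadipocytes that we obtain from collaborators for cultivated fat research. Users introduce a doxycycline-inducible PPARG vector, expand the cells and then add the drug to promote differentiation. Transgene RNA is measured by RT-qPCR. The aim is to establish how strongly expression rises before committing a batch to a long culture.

1. **Obtain the host's engineering history before predicting induction.** List all regulators and the promoters of the immortalizing genes. Tet-Off immortalization supplies tTA, which would drive PPARG during drug-free expansion. The vector's advertised induction could then be 10-100 times too optimistic.

2. **Give parental cells a Tet-responsive reporter without rtTA.** Strong activity that doxycycline represses reveals resident tTA.

3. **Pilot the full vector with and without drug at 0, 24 and 48 hours.** With tTA present, little gain is expected because rtTA only replaces it, but that inference needs checking in each line. Use ΔCt = transgene Ct − reference Ct and fold change = 2^(untreated ΔCt − treated ΔCt).

4. **Record baseline ΔCt.** A normalized curve cannot distinguish a promoter that is always on from one that never starts.

5. **Measure parental proliferation in doxycycline.** Shutting off immortalizing genes could cause an arrest that you would wrongly credit to PPARG.

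6. **Use cumate control or a tTA-free host if tTA is active.** Timed differentiation requires the transgene to stay low during expansion.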